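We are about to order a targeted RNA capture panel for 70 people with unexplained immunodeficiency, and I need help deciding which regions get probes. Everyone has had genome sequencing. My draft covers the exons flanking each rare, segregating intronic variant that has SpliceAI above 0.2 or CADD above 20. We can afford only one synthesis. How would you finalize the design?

Rebuild the variant list before placing probes. Both scores undercall branchpoint defects, and SpliceAI can assign them zero, so easing your thresholds could still leave the relevant transcripts uncaptured.

Take every rare, segregating variant of good quality and annotate it with BPHunter, which draws on experimental and predicted sites. Accept substitutions and deletions involving a branchpoint or the two bases upstream when they reach 3 out of 10. Give priority to removed motifs and altered branchpoint or −2 bases, especially where the intron has a single branchpoint. Then make another list of variants that form an acceptor dinucleotide between the branchpoint and the annotated acceptor, including weak sites.

Set aside panel space for both lists, guided by phenotype fit and segregation, alongside your current targets. If you must trim the design, do not trim these by SpliceAI. Check before ordering that your selection picks up published variants of each type.

Cover enough neighboring exons to see skipping, and tile the affected introns, because retention may run for hundreds of bases or the whole intron. Many targets will show normal splicing.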